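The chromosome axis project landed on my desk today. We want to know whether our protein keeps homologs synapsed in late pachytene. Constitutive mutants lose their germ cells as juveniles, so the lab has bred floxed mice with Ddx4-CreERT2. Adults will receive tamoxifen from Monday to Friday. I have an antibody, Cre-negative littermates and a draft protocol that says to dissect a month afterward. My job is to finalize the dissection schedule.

I should replace the single harvest with a pilot at 0, 2, 4, 6 and 8 days after Friday's injection, keeping the first three if mice are short. Spermatocytes need not divide to lose a protein, and it may be gone in days. The juvenile germ cell loss warns me that deficient cells may not last. If they die and their precursors arrest, a month's wait will show me normal synapsis in cells that never deleted the gene.

Controls get tamoxifen too. At each point I will stage tubules with peanut agglutinin, identify mid-to-late pachytene cells by SYCP3 and H1t, and count them per cross-section. TUNEL will show where death occurs. Spreads are useful for synapsis, but their proportions cannot tell me how many cells remain.

I will co-stain for our protein and score zygotene and pachytene separately. A whole-testis blot would mix up losing protein with losing cells.

Usable yield is target cells per tubule times their negative fraction. I want the earliest day with a negative majority and nearly normal counts, even if depletion is incomplete. Sunday is my first guess, although that timing has thin support from one gene and driver. Stable counts with steadily improving depletion would justify a longer pilot.

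If pachytene counts and their negative fraction drop together while zygotene cells stay negative, I will suspect death or an upstream block, though I will not have traced either. Every mouse in the final experiment also needs its own depletion check.

Finally, I need to count backward. Pachytene takes about a week, so Sunday's late pachytene cells left zygotene before dosing finished. If Friday's zygotene cells still have the protein and normal RPA2 foci, any defect probably began within pachytene. That would let me address maintenance of synapsis, while leaving its establishment untested.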